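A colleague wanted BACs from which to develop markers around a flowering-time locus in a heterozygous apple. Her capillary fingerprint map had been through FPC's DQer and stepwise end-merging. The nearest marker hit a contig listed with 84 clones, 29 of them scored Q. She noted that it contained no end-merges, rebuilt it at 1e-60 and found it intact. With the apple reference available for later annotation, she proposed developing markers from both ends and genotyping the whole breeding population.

Review: Anchor this contig before ordering the genotyping, because one end may lie on another chromosome. Its fraction of questionable (Q) clones is 29/84, or 35%, above the roughly 20% that warrants inspection. False joins with strong band sharing can form in the initial build and outlast both the DQer and a 1e-60 rebuild. Neither of her checks therefore clears it.

Sequence BAC ends along the contig, mask repeats and align them to the reference. Accept unique, consistently oriented pairs within about twice the mean insert length. At least two clones on each of two chromosomes establish a chimera, and distant clusters on one chromosome also need attention. A single outlier calls only for removing that clone.

If the anchors confirm a false join, split there manually, verify each piece and develop markers from the piece containing the linked marker. Do not split on the Q count alone.

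This warning sign has a mixed record across labs. Before applying it throughout the map, rank the other contigs by Q fraction and compare the highest with random low-Q ones.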